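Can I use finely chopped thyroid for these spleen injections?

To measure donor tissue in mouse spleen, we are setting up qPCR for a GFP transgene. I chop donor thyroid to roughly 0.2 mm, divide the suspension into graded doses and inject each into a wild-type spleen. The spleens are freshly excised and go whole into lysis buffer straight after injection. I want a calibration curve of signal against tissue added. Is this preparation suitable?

Yes, keep chopping finely. Size becomes a problem when thyroid has to live in the spleen for weeks, because very small fragments tend to die away, probably from cut-surface injury. Living grafts are better cut to about 0.7 mm for a 20G needle, though labs differ and a pilot should confirm that.

Your spleens are lysed immediately, so survival plays no part, and broken follicles still contribute their DNA. A fine suspension also divides more evenly. Mix before each dose, digest completely and check linearity with replicate standards and an uninjected spleen.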